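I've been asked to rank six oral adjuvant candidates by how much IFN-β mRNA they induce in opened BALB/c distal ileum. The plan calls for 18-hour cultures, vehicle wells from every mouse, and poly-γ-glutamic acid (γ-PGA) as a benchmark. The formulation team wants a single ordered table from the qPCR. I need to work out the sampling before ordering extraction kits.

A quick table based on lifted tissue could put an active candidate last. It would already misrepresent my benchmark: at 18 hours, γ-PGA induces IFN-β in villi shed into the medium, with no clear induction in the wall or Peyer's patches.

I therefore need two extractions per well. I'll try combining medium with gentle cold PBS rinses and spinning at 500 × g, 4 °C, for 5 minutes. If microscopy shows villi in the pellet, I'll lyse it immediately. If they're still suspended, I'll adjust the spin. The segment gets its own tube.

Villi from patch-bearing segments answer γ-PGA more strongly, so comparisons must share mouse and patch status. After checking pellet RNA yield and integrity across groups, I'll calculate 2^−(treated ΔCq − vehicle ΔCq) per fraction, where ΔCq is target minus reference.

I'll compare fractions for all six candidates at about 4 and 18 hours. Where the segment shows a response as well as the pellet, it can stand alone. Where it falls short, the pellet stays in the ranking. I'm ordering kits for both.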